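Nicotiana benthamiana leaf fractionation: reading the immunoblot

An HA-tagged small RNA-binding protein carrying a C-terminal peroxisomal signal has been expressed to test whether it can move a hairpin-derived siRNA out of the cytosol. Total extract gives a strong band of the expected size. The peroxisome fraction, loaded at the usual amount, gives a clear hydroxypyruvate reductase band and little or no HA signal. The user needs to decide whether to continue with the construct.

The usual response is to declare targeting a failure and rebuild the construct. This confuses how much protein remains in the organelle with whether it got in. An HA fusion can deposit its RNA efficiently yet barely register in peroxisomes, even with an antibody to the protein itself. Test delivery before changing anything.

1. Set up matched plants expressing the fusion with and without the signal, which must be exposed at the extreme C-terminus. Include an untagged version if you have an antibody against the protein. Otherwise, keep the tag minimal as a precaution.
2. Purify peroxisomes in parallel, starting from about 20 grams of fresh leaves per sample. Never freeze the leaves. Collect RNA and protein from every preparation.
3. Blot for the marker and the fusion separately. Run a loading series to choose a larger peroxisomal load for the fusion, and report both loads.
4. Assay the known siRNA cargo in total extracts and peroxisomes across biological replicates. This is the decisive step. Both total extracts must contain it and marker recovery must be comparable, so that an empty control lane is meaningful.
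5. Keep the construct if the siRNA appears in peroxisomes only with the signal, even if the fusion stays faint. If you detect neither cargo nor fusion, record import as unproven and consider whether the C-terminus is buried.
6. Compare the delivered RNA with an immunoprecipitate of the identically tagged, untargeted protein. The organelles may hold additional species, probably because RNA accumulates and stays enclosed after release. Check by immunoblot or mass spectrometry that other RNA-binding proteins did not bring them in.

This advice rests on two Arabidopsis-expressed proteins from one laboratory, so validate each fusion. It has been shown only for small RNAs, requires cargo that survives inside, and is less suited to proteins acting outside the cytoplasm. It measures neither affinity nor the fraction imported.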